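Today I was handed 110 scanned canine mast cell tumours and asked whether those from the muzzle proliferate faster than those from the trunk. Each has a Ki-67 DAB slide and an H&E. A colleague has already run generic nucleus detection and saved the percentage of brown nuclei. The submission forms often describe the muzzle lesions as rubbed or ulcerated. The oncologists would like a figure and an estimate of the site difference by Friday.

These percentages come from software that finds nuclei of any kind and asks whether each is brown enough. Neutrophils and eosinophils often pass that test through faint nonspecific staining. I might expect nondividing cells to lower the index, but they raise it whenever they score positive more often than the tumour cells, which is easy in a slowly cycling tumour. Rubbed muzzle lesions could look faster just by being inflamed, and positives per area would carry the same error.

First I'll look at the granulocytes. If they are unstained, I expect dilution, and a stricter threshold will offer less. If they are tan, I'll rescore as follows.

1. I'll draw around each entire tumour, leaving out ulceration, adnexa, big vessels and lymphoid aggregates.
2. I'll record inflammatory cells per 100 tumour cells, with under 1 negligible, 1–10 mild and over 10 marked.
3. I'll take mean DAB from nuclear centres to limit edge and background signal.
4. With 0 as darkest on a 0–255 scale, I'll begin with strong under 70, moderate 70–120, weak 120–170 and negative over 170.
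5. I'll shift those boundaries on inflamed slides until granulocytes I can recognise sit outside the strong class and well-labelled tumour nuclei sit inside. This deserves most of my time. Before locking them, I'll compare intensities between any different protocols or scanners.
6. My main score will be strong count / tumour area in mm². I'll save every class count and percent positive too, because I am sacrificing some pale, cycling tumour cells.
7. I'll review overlays in granulocyte-rich fields, count a subset by hand, and label markedly inflamed cases unreliable.

Then I'll plot strong density by site and estimate the difference with a confidence interval, both with and without the marked cases. If it disappears without them, I can't confidently attribute it to proliferation. I won't borrow manual hotspot cutoffs. My report will say that dark nuclei are probably enriched for tumour cells, and that checking this requires KIT and Ki-67 on the same section.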